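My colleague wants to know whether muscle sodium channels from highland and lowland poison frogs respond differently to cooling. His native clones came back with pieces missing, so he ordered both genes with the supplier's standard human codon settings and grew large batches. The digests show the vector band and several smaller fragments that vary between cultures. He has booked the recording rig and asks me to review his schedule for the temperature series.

The natural move is to pick more colonies and trust the optimized genes. However, routine optimization can leave these channels unstable in *E. coli*, and damaged plasmids would undermine the temperature comparison. Screening in a strain for unstable DNA at 30 °C is cheap but may fail. If independent clones keep rearranging, he should resynthesize both genes with synonymous codons as unlike the native ones as possible, with supplier optimization off. Evidence for this fix is limited, so recording should wait until regrown plasmids pass digestion and full sequencing.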